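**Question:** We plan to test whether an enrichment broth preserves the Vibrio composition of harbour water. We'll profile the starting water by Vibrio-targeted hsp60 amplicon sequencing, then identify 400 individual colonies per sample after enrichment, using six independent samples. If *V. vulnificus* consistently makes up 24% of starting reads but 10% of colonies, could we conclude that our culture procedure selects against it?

**Best answer:** Most people would ask about sampling noise, but 400 colonies per sample is ample for a gap that wide.

Look instead at your baseline, which is itself a copied mixture. Recovery varies from one sequence to another, so a measuring method can create a discrepancy that gets blamed on something else. In human genomics, duplications lacking short-read support are easily assumed to have unrecognisable junctions. Most have distinctive ones, which probably just sequence poorly.

You could be blaming the broth in the same way. With Vibrio-targeted hsp60, *V. vulnificus* and *V. cholerae* tend to be overrepresented, enough for a tenth of cells to supply almost a quarter of reads. Having the gene on both chromosomes may contribute, along with primer affinity. Your entire gap could appear with perfectly fair culturing.

The evidence is narrow, so measure this with your primers. Extract and sequence an even mixture of counted cells of your main species. Divide each starting read share by that species' read-to-cell ratio in the mixture, renormalise, and validate on uneven mixtures. Suspect the culture procedure only if a gap remains beyond the calibration error.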